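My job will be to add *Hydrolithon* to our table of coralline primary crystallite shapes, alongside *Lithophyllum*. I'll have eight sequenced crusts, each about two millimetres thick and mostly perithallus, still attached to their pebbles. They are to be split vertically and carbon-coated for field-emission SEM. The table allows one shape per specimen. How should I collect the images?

One entry has to summarise a body made of several tissues. If those tissues display the character differently, the entry partly records where I happened to look, and a difference between locations can pass for a difference between taxa.

Random fields here would fall mainly in perithallus. In *Lithophyllum*, that tissue can show irregular grains while the hypothallus of the same plant shows neat rhomboids, and the epithallus is seldom clear either. I couldn't have guessed that the old basal cells would be best, and the suggested explanation, dissolution and recrystallization, is unproven. Other labs get mixed results, so for *Hydrolithon* this is only a suspicion. Still, I might enter "granular" and create a false contrast between the genera.

I'll therefore image hypothallus and perithallus separately in these crusts and in a sequenced *Lithophyllum*, which should show whether tissue matters. I'll start with the cells touching the pebble or, if those are damaged, any secondary hypothallus over an old conceptacle. Where filaments adjoin, I'll view the outermost wall layer face-on in several cells. In the *Lithophyllum* I'll look for plates about 0.3–0.4 µm across, without assuming that *Hydrolithon* has them. The table gets a tissue column, the *Lithophyllum* entry comes from its hypothallus, and only hypothallial scores get compared with it.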